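When you test suppression of a cytokinesis defect in W303 budding yeast, repairing BUD4 to film septins can change the answer. In cells overexpressing DMA2, hyperactive TEM1-Q79L fully restores division by flow cytometry with W303's native bud4 truncation, but not with repaired BUD4. Yet most repaired cells clear their septins and constrict the actomyosin ring, and both backgrounds proliferate. Combining movies of repaired strains with cytometry of unrepaired ones would therefore suggest a complete rescue that the filmed cells do not show.

A possible explanation is that Bud4's C-terminus hinders a step after constriction. It might block division or merely delay separation, since cytometry counts attached cells as one.

Expect this allele dependence with TEM1-Q79L and DMA2 overexpression. It is not established for other suppressors, defects or strain backgrounds, so there, simply match alleles across assays as a cheap precaution. Repaired BUD4 does not prevent every rescue: tethering Cdc14 to spindle pole bodies restores division in nearly all repaired cells overexpressing DMA2.

Either allele alone is enough to ask whether DMA2 overexpression blocks septin splitting, or whether TEM1-Q79L restores septin loss and growth. Using repaired strains throughout is also right when your conclusion concerns wild-type Bud4, and partial rescue there is a valid result. Check uninduced cultures, though, because repaired BUD4 appears to harm cells built to tether Dma2 to spindle pole bodies even before induction.

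Score septin clearance, constriction, division and growth separately. One way is to film Shs1-mCherry and Myo1-GFP every 2 minutes for 2 hours at 30 °C, after about 90 minutes of induction. For cytometry, arrest raffinose-grown cells in G1, add 1% galactose 30 minutes before release into raffinose plus galactose at 30 °C, and look for a returning 1C peak.

If that peak returns normally in the suppressed strain but not in the defect-only control, report rescue in that background without building more strains. If the suppressed strain also lacks it, digest the cell walls to see whether cells are merely attached, and compare defect-only and suppressed strains carrying the truncation. Implicate BUD4 only if rescue differs between alleles. Do not substitute a deletion for the truncation, because deletion alone clears septins in most DMA2-overexpressing cells, whereas the truncation leaves splitting blocked.

Before calling any rescue complete, confirm each strain's BUD4 allele and run synchronized cytometry on the same strain you filmed, alongside wild-type and defect-only controls carrying that allele.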